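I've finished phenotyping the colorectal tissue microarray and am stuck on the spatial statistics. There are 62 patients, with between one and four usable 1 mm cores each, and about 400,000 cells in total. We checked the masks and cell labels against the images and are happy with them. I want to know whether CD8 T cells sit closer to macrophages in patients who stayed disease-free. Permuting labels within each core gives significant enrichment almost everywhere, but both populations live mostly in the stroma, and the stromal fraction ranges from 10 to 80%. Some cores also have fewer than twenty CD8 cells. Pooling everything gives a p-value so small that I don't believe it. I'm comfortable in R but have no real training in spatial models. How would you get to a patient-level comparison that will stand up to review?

I'd calculate one stroma-adjusted proximity score per patient and compare those. Your suspicion is right: pooling treats 400,000 cells as independent when you have 62 patients, and shuffling across whole cores mostly rediscovers that both populations live in stroma.

First, assign cells to stroma or epithelium, ideally using a cytokeratin mask. Make stroma your primary analysis. In each core, count the macrophages within 20 µm of each stromal CD8 cell and take the mean. Then hold the macrophages fixed and shuffle the CD8 label among the other stromal cells 1,000 times. This asks whether CD8 cells have more macrophage neighbors than other stromal cells do, while accounting for macrophage abundance, holes and core edges. The dbscan package's frNN function finds the neighbors quickly.

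Sum the observed and expected neighbor counts across each patient's cores, and use log2((observed + 0.5)/(expected + 0.5)) as the score. Avoid z-scores, which grow with cell number. Sparse cores can then stay in, contributing only what they contain. Set a patient-level minimum, perhaps 20 stromal CD8 cells and 20 macrophages, and report exclusions by outcome, since losing immune-poor tumors could bias the comparison.

If you have recurrence times, fit a Cox model with the continuous score, because "disease-free" depends on follow-up length. Report the hazard ratio per standard deviation with its confidence interval. Allow roughly ten events per parameter, prioritizing stage and CD8 density, then check mismatch repair status and stromal fraction in sensitivity analyses. If you only have status at a fixed follow-up, use a Wilcoxon test and logistic regression. A core-level mixed model with score as the response and a random patient intercept is a useful cross-check.

Fix the radius and cutoffs before looking at outcomes, and show 10 and 50 µm as secondary results. Plot one dot per patient, and show how well cores from the same patient agree. If agreement is poor, a null result may simply reflect limited sampling.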